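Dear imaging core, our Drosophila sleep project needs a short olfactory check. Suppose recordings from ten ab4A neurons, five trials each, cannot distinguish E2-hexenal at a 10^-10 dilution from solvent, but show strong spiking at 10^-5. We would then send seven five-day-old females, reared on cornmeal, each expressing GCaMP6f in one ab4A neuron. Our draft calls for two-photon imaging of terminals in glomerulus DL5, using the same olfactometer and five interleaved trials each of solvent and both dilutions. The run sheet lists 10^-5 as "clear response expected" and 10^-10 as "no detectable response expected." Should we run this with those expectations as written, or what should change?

Spikes are recorded in the antenna and calcium is imaged in the brain, so the run sheet assumes that a terminal reports its own neuron's firing. I want to see whether it could respond at 10^-10 when the spike recordings show nothing.

The strongest argument is pooling. Dozens of ab4A neurons converge on DL5, and a rate change too small to see in one could become detectable across them all. That would matter if I were imaging projection neurons or the whole labeled population. Here each fly has just one labeled axon, so the pooled signal would have to feed back into it. Contacts from sister axons and local neurons exist, but they would need to produce substantial calcium entry from barely any drive, and much of the feedback onto these terminals is inhibitory. I don't find that persuasive.

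Could imaging simply be more sensitive? The electrode counts individual spikes over fifty trials, whereas GCaMP6f gives a noisier view of them over thirty-five, against spontaneous firing. A small missed response should be harder still to see. The wording "no detectable response" also makes no claim about what the fly can smell.

At 10^-5, strong spiking should raise terminal calcium comfortably, and presynaptic inhibition would trim that signal without erasing it. DL5 is the correct target, and single arbors are within reach of two-photon imaging. Carryover could contaminate the weak stimulus, but the same olfactometer produced no such response during the recordings, and interleaved solvent trials already reveal shared contamination or airflow artifacts. Nothing about five-day-old, cornmeal-reared females suggests a large shift in sensitivity.

I would run it as written, expecting a clear response at 10^-5 and no detectable response at 10^-10. I am very confident of the first expectation and reasonably confident of the second.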